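Neighboring strands in a β-sheet lie about 4.8 ångströms apart, and people who scatter X-rays from peptides look for a peak at that spacing. Shorten certain peptides and the peak disappears. Have the sheets gone? Infrared spectroscopy says that they are still there, possibly packed at a slant. When you watch just one hallmark, a rearrangement can pass for a disappearance.

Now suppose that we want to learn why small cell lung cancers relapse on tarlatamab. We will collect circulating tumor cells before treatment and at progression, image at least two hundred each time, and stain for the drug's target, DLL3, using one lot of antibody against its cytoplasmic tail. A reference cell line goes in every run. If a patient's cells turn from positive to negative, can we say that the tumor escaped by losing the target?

We are again following something through a change by a single hallmark, which cannot separate altered from gone. The physics is different, but our tail signal stands where the peak stood. The sheets correspond to the extracellular domain, which is what tarlatamab actually binds. We might announce target loss and stop looking for the real cause of relapse.

There is a specific reason for caution. Altered splicing of that tail can apparently make abundant cells stain negative even in a tumor that responds, and the reference line won't alert you. The evidence is slight, and whether such splicing emerges during treatment is an open question. So write "cytoplasmic epitope not detected". At both visits, save cells to stain for the extracellular domain without permeabilization, and RNA to sequence across the tail-encoding region. Persistent surface staining with changed splicing would point to a changed tail. Argue for loss in those cells only if both stains are negative and the transcript is scarce.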